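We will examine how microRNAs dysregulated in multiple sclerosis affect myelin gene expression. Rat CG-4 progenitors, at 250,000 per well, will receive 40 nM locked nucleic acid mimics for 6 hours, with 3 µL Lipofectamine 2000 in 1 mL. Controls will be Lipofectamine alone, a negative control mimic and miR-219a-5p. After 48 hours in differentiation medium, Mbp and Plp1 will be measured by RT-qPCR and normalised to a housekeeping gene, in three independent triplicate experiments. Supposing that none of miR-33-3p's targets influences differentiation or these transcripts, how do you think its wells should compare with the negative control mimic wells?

A microRNA mimic is a short synthetic RNA duplex that Lipofectamine carries into the cell. Its guide strand loads into Argonaute and represses transcripts that pair with its seed sequence. Delivery also has effects that do not depend on those targets: cationic lipid stresses membranes, and added RNA can compete with endogenous microRNAs for the silencing machinery. In oligodendrocyte progenitors, either could shift differentiation and so alter Mbp and Plp1.

Could that make an irrelevant mimic look active? It would have to burden the cells differently from the negative control mimic. Here both are given at 40 nM, with the same 3 µL of lipid, for the same 6 hours, followed by the same 48 hours of differentiation. The general stress is therefore shared and cancels in this comparison, while housekeeping normalisation corrects for differences in RNA input. Any effect of RNA loading would appear as both mimics shifting together relative to Lipofectamine alone.

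With no relevant targets, the miR-33-3p wells should look essentially the same as the negative control mimic wells. Both Mbp and Plp1 should give fold changes near 1, with ordinary scatter of roughly a few tenths of a PCR cycle and no consistent direction across the three experiments. By contrast, miR-219a-5p, which promotes oligodendrocyte differentiation, should raise both transcripts, confirming that delivery worked and that the assay can detect an active microRNA.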